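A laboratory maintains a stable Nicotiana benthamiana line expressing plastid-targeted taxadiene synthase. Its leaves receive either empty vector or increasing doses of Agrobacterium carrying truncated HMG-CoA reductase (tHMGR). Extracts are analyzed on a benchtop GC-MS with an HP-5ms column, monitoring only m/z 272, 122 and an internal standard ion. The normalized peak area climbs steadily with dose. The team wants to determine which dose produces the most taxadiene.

**Every plant here carries the synthase, so which comparison is missing?**

Nothing shows what tHMGR does by itself. In N. benthamiana, HMGR and particularly its truncated form raise a native compound that shares m/z 272, 257, 122 and 107 with taxadiene and precedes it by roughly 0.1 minute on HP-5ms. Both monitored ions therefore count both compounds. The area could climb with dose while taxadiene stays constant, and neither the internal standard nor the empty vector would reveal the error. The biology also calls for caution, since tHMGR feeds the cytosolic mevalonate pathway while this synthase draws mainly on plastid precursors.

**What should the team run next?**

They need wild-type plants, because the synthase cannot be left out of the stable line. They should give both genotypes empty vector and the same tHMGR doses. This supplies all four conditions: neither enzyme, each alone, and both together.

The old files lack the distinguishing ions, so they must acquire full scans over m/z 30–300. They should then overlay 218, 203, 175 and 147 with 272 and 122. Spectra taken across the peak, above all at its leading edge, should be compared with a taxadiene reference and the wild-type tHMGR extract. A peak in that extract with the extra ions reveals the host compound. Its structure is unknown and its abundance may vary, so these controls should be grown alongside the test plants.

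**How do they reach a defensible best dose?**

They should combine extract from the empty-vector synthase line with extract from tHMGR-treated wild type, then alter the oven program or column until two peaks resolve. After rerunning the series, they integrate taxadiene alone. A dose helps only if that peak increases, matches the complete reference spectrum and is missing from wild type. Possibly no dose will help. If separation fails, the effect is undetermined, because subtracting wild-type areas assumes without evidence that the synthase leaves the host compound unchanged.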